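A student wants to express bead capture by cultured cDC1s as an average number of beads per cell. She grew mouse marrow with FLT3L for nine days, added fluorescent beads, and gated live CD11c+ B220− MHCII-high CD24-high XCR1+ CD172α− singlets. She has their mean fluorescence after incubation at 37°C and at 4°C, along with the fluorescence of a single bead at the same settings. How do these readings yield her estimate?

Averaging over a gate is standard, but misleads when the gate mixes different cells. Signals add, so a precursor fraction p gives mean = p × precursor signal + (1 − p) × DC signal. In the CD172α+ cDC2 gate of FLT3L cultures, avidly capturing, poorly priming CD115+ CX3CR1+ precursors can bring p to about half and must be excluded.

Her XCR1+ CD172α− gate already leaves them out. Thus p is effectively zero, and ordinary averaging holds: beads per cell ≈ (warm mean − cold mean) ÷ single-bead fluorescence.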